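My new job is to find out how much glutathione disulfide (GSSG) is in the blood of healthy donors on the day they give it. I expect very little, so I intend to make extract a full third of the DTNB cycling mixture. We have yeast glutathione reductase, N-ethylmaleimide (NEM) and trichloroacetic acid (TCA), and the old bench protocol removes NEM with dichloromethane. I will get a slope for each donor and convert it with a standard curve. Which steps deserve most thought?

The solvent deserves the most. At that loading I should expect dichloromethane to cut the rate by about half, and I have little signal to spare. Against plain standards, my donors might also come out twofold low. Matching the standards ought to remove that error, but it would not lift the slopes further above the blank.

Chloroform and ethyl acetate would cost me even more, whereas octanol keeps nearly the whole rate. I know that order applies to neutralized standards, and I cannot assume identical losses in acidic blood extracts. Still, the octanol preparation matches HPLC in human blood, which is my material. I suspect that dissolved solvent inhibits the enzyme, but that is unproven and my choice does not rest on it.

After blocking, I will add 5 µL of 60% TCA per 150 µL and spin. I will give 150 µL of supernatant three two-minute shakes with 750 µL of fresh octanol, spinning and discarding the top layer each time. Then I will neutralize to pH 7.4 and assay beside identically prepared standards.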